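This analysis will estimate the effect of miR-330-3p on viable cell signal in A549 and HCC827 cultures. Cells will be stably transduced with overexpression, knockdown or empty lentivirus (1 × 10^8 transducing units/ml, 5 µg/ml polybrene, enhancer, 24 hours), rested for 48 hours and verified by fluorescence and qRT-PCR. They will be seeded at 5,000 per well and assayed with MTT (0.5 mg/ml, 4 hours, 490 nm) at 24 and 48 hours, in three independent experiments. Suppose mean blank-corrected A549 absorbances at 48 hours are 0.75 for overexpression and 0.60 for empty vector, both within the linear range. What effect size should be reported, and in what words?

The ratio of the means is 0.75/0.60 = 1.25, which is a 25% increase over empty vector, or an absolute difference of 0.15 absorbance units.

MTT reduction depends on both cell number and metabolic activity per cell, so a change in the latter could undo a claim of 25% more cells or faster division. The stated endpoint, however, is viable cell signal, which is what the assay measures. Both readings are blank-corrected and within the linear range, and the empty-vector cells share the transduction, polybrene exposure and seeding density, so the ratio can be taken at face value.

The ratio will be calculated within each of the three independent experiments after averaging replicate wells, and its 95% confidence interval will be derived from those three values on a log scale. The two means alone do not establish statistical significance. Knockdown, HCC827 and 24-hour results will be reported separately.

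The report will read: “At 48 hours, miR-330-3p overexpression increased viable cell signal in A549 cells, measured by MTT, by 25% relative to empty vector (1.25-fold; mean absorbance 0.75 versus 0.60).”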